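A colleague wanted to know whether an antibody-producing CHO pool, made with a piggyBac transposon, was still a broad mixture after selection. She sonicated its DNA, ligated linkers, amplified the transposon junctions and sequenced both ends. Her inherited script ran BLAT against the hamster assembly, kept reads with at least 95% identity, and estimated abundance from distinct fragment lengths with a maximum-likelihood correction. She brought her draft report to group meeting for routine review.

The report cannot yet rule out a takeover. Every read from one insertion carries the same flank, so wherever these cells differ locally from the assembly, nearly all of that insertion's reads can fail the identity rule together. Even the largest clone could disappear, inflating the rest.

She should realign with BWA-MEM and drop the whole-read cutoff. She should keep pairs with high mapping quality, at least 60 aligned bases and an exact match over the first three genomic bases, list ambiguous hits separately, and merge positions within about seven bases.

Her counting also flatters diversity. An abundant clone produces many molecules of identical length, and the correction does not fully recover them. She should compare each leading site's share of reads with its share of fragments, remembering that PCR can skew reads. Future linkers should carry unique molecular identifiers (UMIs), making abundance a site's distinct UMIs over the total.

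These failures are documented in only one cell line, so she should test her settings on CHO subclones with independently measured copy number k, expecting k sites near 1/k each.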